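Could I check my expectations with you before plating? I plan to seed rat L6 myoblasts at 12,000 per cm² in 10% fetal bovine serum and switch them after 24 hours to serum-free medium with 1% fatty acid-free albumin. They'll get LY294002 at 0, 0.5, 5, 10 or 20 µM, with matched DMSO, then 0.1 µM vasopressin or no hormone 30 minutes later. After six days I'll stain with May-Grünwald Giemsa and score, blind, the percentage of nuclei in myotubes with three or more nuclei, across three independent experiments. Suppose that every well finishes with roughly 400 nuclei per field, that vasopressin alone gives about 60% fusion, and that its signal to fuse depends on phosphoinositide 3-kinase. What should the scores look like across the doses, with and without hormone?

My first thought is that six days of LY294002 without serum could leave the cells too sparse to fuse. That would require the treated wells to end up with fewer cells, though, and yours all finish near 400 nuclei per field, so density can't explain a difference. Vasopressin needs the kinase, and LY294002 inhibits it at low micromolar concentrations, although albumin may shift the curve a little. Without hormone, L6 cells fuse poorly in this medium, leaving little to inhibit.

So expect low scores at every dose without vasopressin. With it, fusion should be about 60% in vehicle, little changed at 0.5 µM, clearly reduced at 5 µM, and near the hormone-free baseline by 10–20 µM.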